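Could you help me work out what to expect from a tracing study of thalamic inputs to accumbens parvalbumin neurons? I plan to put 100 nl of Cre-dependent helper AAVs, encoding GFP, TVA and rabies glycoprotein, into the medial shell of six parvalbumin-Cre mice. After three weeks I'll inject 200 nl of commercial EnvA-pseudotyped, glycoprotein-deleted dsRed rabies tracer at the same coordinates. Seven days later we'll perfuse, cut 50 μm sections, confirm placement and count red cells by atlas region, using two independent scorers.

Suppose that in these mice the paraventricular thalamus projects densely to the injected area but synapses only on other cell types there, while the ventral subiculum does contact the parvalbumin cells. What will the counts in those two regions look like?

Let's draw the route by which a distant cell turns red. The EnvA-coated tracer needs TVA to enter, and it needs glycoprotein to move on. We supply both to Cre-positive parvalbumin cells, so spread runs from those starters to their presynaptic partners.

Now we add the dense thalamic axons running through the injection site. Could they take up tracer directly? Mouse neurons have no native EnvA receptor, so we would need either contaminating particles with the native coat or TVA on those axons. A good commercial stock should contain very few such particles. TVA would require the helper to travel retrogradely and then express in the paraventricular thalamus, which has essentially no parvalbumin neurons. Either route might give us stray cells, but mimicking a real input would take a substantial reagent failure, and nothing here suggests one.

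What about leaky helper expression in neighbouring spiny neurons, which do receive thalamic synapses? A trace of TVA can admit the tracer, so we may see some local red cells without obvious GFP. Onward spread needs much more glycoprotein than leak usually supplies, so this should add little to distant counts. A Cre-negative mouse given both injections would measure these backgrounds.

Finally, parvalbumin cells are sparse in the medial shell, and the tracer crosses only a fraction of their input synapses. We should expect modest totals that vary with starter number, but the contrast would vanish only in a mouse with hardly any starters.

So we expect a clear population of red neurons in the ventral subiculum, mainly on the injected side, at a rough guess tens to hundreds per mouse. The paraventricular thalamus should be at or near zero, with perhaps an occasional cell, despite its dense projection to the area.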